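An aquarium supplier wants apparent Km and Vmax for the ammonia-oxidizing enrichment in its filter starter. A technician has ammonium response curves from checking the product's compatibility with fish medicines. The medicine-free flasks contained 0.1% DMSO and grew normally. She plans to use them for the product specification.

Question 1. Why might these flasks mislead her?

Despite normal growth, 0.1% DMSO can decrease both parameters by approximately 10% to a third.

Question 2. Can she apply a standard correction?

No. Nitrosospira multiformis looks more sensitive than Nitrosomonas europaea, laboratories' findings conflict, and her enrichment is untested.

Question 3. What should she do?

She should split about four independent washed cultures, measure saturating curves with and without DMSO, and specify the solvent-free values. Reusing old flasks' data requires both parameters' paired ratios to have 95% intervals within her tolerance.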